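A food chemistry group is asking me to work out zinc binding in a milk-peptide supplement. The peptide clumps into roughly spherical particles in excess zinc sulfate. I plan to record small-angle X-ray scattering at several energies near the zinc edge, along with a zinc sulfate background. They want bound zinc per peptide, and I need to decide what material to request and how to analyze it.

Most people would start by subtracting the background and fitting one uniform peptide–metal sphere. I'll calculate that too, but I won't send it out unchecked. Resonant scattering detects concentrated zinc whether it is bound or loose, and the background accounts only for the surrounding solution. With a short lanthanide-binding peptide in excess terbium chloride, that procedure overstates binding around ten times. The remedy there is to fit a separate salt phase beside the peptide–metal complex and water, then read only the complex's ratio.

Neither the error nor the remedy is established for my zinc system, so I need enough of one preparation to divide. Half goes to the beamline. I'll pellet the other half, wash it briefly, and determine zinc by optical emission spectroscopy and peptide by ultraviolet absorbance.

If the two molar ratios agree, I'll keep the uniform model. If the fitted one is far larger, it is probably overcounting firmly bound zinc, and I'll try the three-component fit and judge its peptide-phase ratio against the pellet.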